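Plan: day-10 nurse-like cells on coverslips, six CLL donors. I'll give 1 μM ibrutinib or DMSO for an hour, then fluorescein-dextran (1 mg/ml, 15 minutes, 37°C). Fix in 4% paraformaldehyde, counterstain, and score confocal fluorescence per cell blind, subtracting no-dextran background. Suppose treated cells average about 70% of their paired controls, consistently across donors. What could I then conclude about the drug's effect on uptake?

Let's first ask whether sick cells could give us this result. To explain it by death, we'd need roughly 30% of the cells to stop taking up dextran within about an hour while remaining attached. That is unlikely for these robust, macrophage-like cells at 1 μM ibrutinib, and broad metabolic collapse is similarly unlikely so quickly. Altered signalling to actin and membrane traffic is much more plausible on that timescale. Normal morphology and nuclei in the images we already have would be reassuring.

Next, does fluorescence track the amount taken up? Fluorescein dims in acidic compartments, so a change in endosomal pH could mislead us in live cells. Here we fix first, which largely collapses those gradients, and both arms are read in the same medium. Some dextran may wash out unless it is a fixable form, but a similar proportional loss in both arms leaves the ratio intact.

What about dextran stuck to the surface? Our no-dextran background doesn't remove it, but washing and confocal sectioning should leave mainly intracellular puncta to score. Any constant surface contribution would make the reduction look smaller. To create the effect, surface signal would have to be both large and drug-sensitive, which we'd see as bright rims in the controls.

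So we can conclude that one hour of 1 μM ibrutinib reduces 15-minute dextran uptake by nurse-like cells by about 30%, consistently across these six donors. We should describe this as endocytic uptake, since soluble dextran enters by macropinocytosis and mannose receptor-mediated endocytosis, and a claim about phagocytosis would need particles or target cells. Attributing the effect specifically to BTK would also take a more selective inhibitor, because ibrutinib inhibits other kinases at this concentration.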